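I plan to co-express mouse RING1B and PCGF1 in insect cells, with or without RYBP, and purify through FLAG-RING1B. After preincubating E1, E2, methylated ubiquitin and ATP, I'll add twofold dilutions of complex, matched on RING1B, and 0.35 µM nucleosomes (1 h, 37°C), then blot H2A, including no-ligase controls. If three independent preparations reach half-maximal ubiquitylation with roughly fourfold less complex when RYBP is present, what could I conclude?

Let's start with what goes into each tube. The FLAG step captures RING1B whether or not PCGF1 is attached, and RING1B alone is a poor ligase, so matching RING1B does not strictly match active cores. To explain the whole shift, though, the RYBP-free preparations would need about a quarter as much PCGF1, three times running. RING1B and PCGF1 form a stable heterodimer through their RING regions, while RYBP binds separately to the RING1B C-terminus. We would expect modest differences at most, and a fourfold deficit would be obvious on a stained gel of the preparations.

Next we follow the other ingredients. The tag, E1, E2 and ATP are common to both arms, and precharging gives both the same starting supply. Elution peptide and storage salt travel with the complex, and salt weakens nucleosome binding, so we dilute in a common buffer to keep carryover equal. Methylation prevents ubiquitin chains and simplifies the blot, but leaves the hydrophobic surface that RYBP recognises largely intact. RYBP could therefore bind ubiquitylated nucleosomes and promote further modification, or help the complex survive an hour at 37°C. Those would be mechanisms of stimulation that our endpoint cannot separate from faster catalysis.

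Finally, we consider the blot. The H2A antibody might recognise the modified band less well, but that bias applies to both arms at the same degree of conversion, so it should not create a horizontal shift. The no-ligase lanes cover background modification.

We can conclude that RYBP makes RING1B–PCGF1 a more effective nucleosomal H2A ligase in this assay, with roughly fourfold less complex needed for the same conversion, provided the routine gel shows comparable PCGF1. We should not call that a fourfold increase in catalytic rate or affinity, since it is a one-hour endpoint from twofold dilutions. Initial rates across nucleosome concentrations would address the mechanism.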